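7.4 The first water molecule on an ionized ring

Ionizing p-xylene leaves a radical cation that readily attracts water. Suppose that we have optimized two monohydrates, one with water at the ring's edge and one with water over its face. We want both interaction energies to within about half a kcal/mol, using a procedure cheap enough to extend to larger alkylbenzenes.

The usual approach in HFLD (Hartree–Fock plus London dispersion) takes both terms from one restricted determinant, which can consume that whole error allowance. Only dispersion requires the restriction. Instead, calculate the counterpoise-corrected interaction energy with unrestricted Hartree–Fock (UHF), and add dispersion from quasi-restricted orbitals. UHF tends to be more accurate for such hydrates, even though it can fare badly in MP2. Consider restricted reference energies only when ⟨S²⟩ for the ion or hydrate lies well above 0.75. This guidance rests on few systems, so verify one hydrate with CCSD(T).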